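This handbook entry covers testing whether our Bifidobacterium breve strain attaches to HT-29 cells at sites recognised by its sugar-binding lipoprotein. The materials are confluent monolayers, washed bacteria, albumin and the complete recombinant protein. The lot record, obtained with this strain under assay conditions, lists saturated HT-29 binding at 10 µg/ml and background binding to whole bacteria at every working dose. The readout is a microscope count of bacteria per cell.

1. Add the complete protein directly with the bacteria at 0.1, 1 and 10 µg/ml. A shortened construct is needed only when a protein grips bacteria as well as host cells, linking them and inflating adhesion. The lot record rules that out here.
2. Set up matching albumin wells, to account for nonspecific effects of added protein.
3. Incubate for one hour and wash, so that only attached bacteria are counted.
4. Calculate percent inhibition as 100 × (1 − test count/albumin count). Read it at face value, because this protein cannot link the two partners.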